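**Background**

A T cell can destroy a tumour cell without going on to divide. Division possibly needs additional stimulation that the tumour barely supplies. Screens for receptor chains based only on proliferation against tumour cells therefore reject some that a direct killing test would keep.

A vaccinated trout can have a belly swollen with fluid and still receive a reassuring side-effect score. The standard scale mostly grades tissues sticking together, so fluid must be recorded separately. Both tests recognise an effect only when it produces one selected outcome.

**Exercise**

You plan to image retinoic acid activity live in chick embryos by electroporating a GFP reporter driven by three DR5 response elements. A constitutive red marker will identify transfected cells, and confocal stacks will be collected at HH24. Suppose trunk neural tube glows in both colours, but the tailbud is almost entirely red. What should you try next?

**Solution**

The reporter admits just one route from stimulus to signal, so cells responding by other routes would be overlooked. Activation of DR5 takes the place of proliferation or adhesions, and a dark tailbud could be wrongly classed as inactive. Whether this construct fails there needs testing.

The endogenous DR5 target, RARβ, does underreport in late chick tailbud, while the DR1/DR2 target Crabp2 reveals signalling, although the elements are not proven to be responsible. Fix the embryos and hybridise for Crabp2. Unlike a killing test, this replacement is still indirect, so validate it locally. Culture HH19-22 tailbuds for 24 hours with 5 µM RAR and RXR antagonists or vehicle, and develop them together. If GFP-negative regions show Crabp2 that the antagonists reduce, map the tailbud with Crabp2.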